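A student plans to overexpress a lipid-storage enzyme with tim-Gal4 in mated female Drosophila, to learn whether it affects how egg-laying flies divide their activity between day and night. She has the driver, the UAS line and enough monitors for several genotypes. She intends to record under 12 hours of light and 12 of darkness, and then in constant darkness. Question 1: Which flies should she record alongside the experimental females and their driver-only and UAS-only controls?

Answer: Add females expressing unrelated proteins with tim-Gal4, using UAS-lacZ and UAS-luciferase, each with its own UAS-only control. Match backgrounds where possible and record everything together.

Question 2: Why are the parental controls insufficient, even if the clock runs normally?

Answer: Neither makes a Gal4-driven protein, so neither shows the generic effect of driving one. In young adult males, even β-galactosidase or luciferase driven by tim-Gal4 shifts day/night activity, with no detectable change in free-running period or rhythm strength. Whether females respond likewise is not established, so she should measure it in hers rather than assume they are exempt.

Question 3: How should she judge the enzyme's effect?

Answer: For each fly, she calculates (D − N)/(D + N), where D and N are mean activity in the 12-hour day and night. She finds each driven line's shift from its parental controls and compares those shifts directly. A similar shift leaves specificity unsupported. She should attribute an effect to the enzyme only if its shift clearly differs from those of both reporters.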